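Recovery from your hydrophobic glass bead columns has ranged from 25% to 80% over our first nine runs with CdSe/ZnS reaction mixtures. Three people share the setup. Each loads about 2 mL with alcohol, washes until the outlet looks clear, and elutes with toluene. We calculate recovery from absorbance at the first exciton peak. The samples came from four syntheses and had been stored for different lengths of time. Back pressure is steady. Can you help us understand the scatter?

The likeliest source is variation in loading and washing, especially which alcohol each person uses. Capture depends on the oil staying a separate phase that wets the beads and holds the dots, as it does under methanol. Ethanol dissolves more of the oil and precipitates the dots, which don't stick on their own. Loading with it or washing too long can send product to waste, and a dilute stream can still look clear.

First sort your nine runs by alcohol, operator, synthesis and storage time. Then consider these causes, in order:

1. Dots are escaping before elution, which shows as fluorescence in the waste. Condition and load with methanol at a fixed ratio and flow. Wash with two elution volumes of methanol, then half a volume of ethanol (one volume being what flushes a dye pulse through). If dots escape during loading, check under UV that they coat the beads and reduce the load. If they escape in ethanol, shorten that wash.
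2. The samples differ in ligand coverage or have aggregated during storage. Suspect this if the bed stays coloured after elution. Try a ten-minute toluene soak, then toluene with about 1% of your native ligand. Gently warm and mix waxy samples before taking aliquots.
3. The absorbance is misleading. Haze inflates the crude reading and lowers apparent recovery. Measure both samples in toluene, check for a flat baseline beyond the band edge, and use measured volumes, since "about 2 mL" feeds directly into the result.

The quickest test is for all three people to run the same crude on one day, measuring flow-through, wash and eluate separately. Disagreement points to technique, while agreement points to the samples. Run a toluene blank between users, because carryover can make one recovery low and the next high.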